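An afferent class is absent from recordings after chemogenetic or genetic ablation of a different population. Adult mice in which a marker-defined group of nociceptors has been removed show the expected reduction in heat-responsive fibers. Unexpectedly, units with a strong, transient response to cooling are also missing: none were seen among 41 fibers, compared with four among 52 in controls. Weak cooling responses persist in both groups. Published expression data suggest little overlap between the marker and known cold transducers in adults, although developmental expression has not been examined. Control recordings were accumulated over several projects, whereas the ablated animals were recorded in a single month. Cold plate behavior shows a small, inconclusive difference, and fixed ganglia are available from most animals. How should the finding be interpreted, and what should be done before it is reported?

Treat this as an unconfirmed observation. Zero of 41 versus four of 52 gives a two-sided Fisher's exact p of about 0.13, and the groups were not recorded comparably. Chance or differences in sampling are likeliest, followed by developmental marker expression, then adult overlap or bystander damage.

Before reporting it, I would do the following:

1. Trace the four control units. If they cluster by animal, operator or search method, the comparison is weaker still. Cold searching favors sparse, strong responders that 41 mechanically found units can miss, even if they are mechanosensitive.
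2. Count Trpm8-positive neurons in the fixed ganglia by in situ hybridization, blind, in four to six mice per group, and check marker overlap in controls. Depletion would support real loss, whereas normal counts leave altered terminal function possible.
3. If counts fall, use lineage tracing and compare with adult-restricted ablation. A constitutive Cre marks transiently expressing cells permanently, so giving toxin in adulthood does not exclude developmental overlap.
4. To claim functional loss, record interleaved littermates blind, using a cold search and a predefined response criterion. Pass ice just above skin held at 33 to 35°C, and compare the fraction of positive filaments among at least 100 per group. Keep these separate from unselected sampling, which estimates prevalence and would need roughly 100 fibers per group.

The cold plate result supports neither interpretation, and temperature preference would test innocuous cooling better. If you cannot do more, report the counts and search methods, disclose the historical controls, and say that these units were not encountered, without concluding that ablation removed them.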